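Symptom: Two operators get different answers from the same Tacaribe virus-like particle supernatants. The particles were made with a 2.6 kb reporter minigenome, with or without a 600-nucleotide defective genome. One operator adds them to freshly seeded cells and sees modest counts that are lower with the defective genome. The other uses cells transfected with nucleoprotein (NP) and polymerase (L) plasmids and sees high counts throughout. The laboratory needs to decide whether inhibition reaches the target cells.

Likely cause: The brighter plate is the less informative one. Overexpressed NP and L can nearly erase the visible effect of a defective genome, even when the particles contain less minigenome. Relief of competition for these proteins is the probable explanation, although a signal plateau or secondary spread could contribute.

Remedy: Adopt plasmid-free targets as the primary readout. Have one operator apply each supernatant to both cell preparations and measure after 72 hours. For each preparation, calculate R = signal with defective genome / signal without it. An R below one in plasmid-free cells indicates carryover, and an accompanying R near one in transfected cells indicates masking.

Verification: Modest counts are sufficient if the control is well above background from producers lacking L and decreases when diluted. If helpers are indispensable, scale them to well area, titrate them, and repeat the dilution check before accepting a negative result.

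Limits: Masking has been examined under few conditions, and low helper doses are not known to avoid it. Keep both preparations whenever the dose changes.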